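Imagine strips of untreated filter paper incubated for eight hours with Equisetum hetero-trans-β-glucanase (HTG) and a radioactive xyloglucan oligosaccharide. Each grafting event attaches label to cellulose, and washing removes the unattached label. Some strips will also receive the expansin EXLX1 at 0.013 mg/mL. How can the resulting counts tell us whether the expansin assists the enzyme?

The customary comparison at the enzyme's optimum wrongly assumes that expansin helps equally at every pH. While incorporation is linear, blank-corrected control counts are C = k × v(pH) × t, for counting factor k, grafting rate v and time t. Expansin gives E = s(pH) × C. Choosing pH 5.5 maximises v but says nothing about s, which in vitro is near one there, moderately higher at 6–6.8 and highest at 4.5. So measure matched triplicates at 4.5, 5.5, 6.0 and 6.8. Because small C inflates ratios, report E − C beside E/C at each.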